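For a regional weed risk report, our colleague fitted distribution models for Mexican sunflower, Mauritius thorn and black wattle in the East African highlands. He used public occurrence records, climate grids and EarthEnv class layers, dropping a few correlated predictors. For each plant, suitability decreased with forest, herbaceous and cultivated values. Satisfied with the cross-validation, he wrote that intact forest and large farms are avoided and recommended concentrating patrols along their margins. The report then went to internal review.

Reading each curve as a response to percentage cover is customary, but these scores also record agreement among the maps that were merged to make them. When sources assign different labels, all scores stay modest. Three weeds apparently avoiding three contrasting vegetation types may just share poorly classified ground.

Before directing patrols, he should take the maximum score per pixel over every class except open water, including the predictors he dropped. He should view this certainty map beside the predictions and compare presence values with background values. The background defines what counts as low, because no fixed threshold is available.

If high suitability coincides with low certainty, the statements about avoidance and margins should come out. The report can say that the favoured locations are ambiguously classified, whether through patchiness, vegetation outside the legend or error. Site visits or independent detailed imagery could still vindicate his interpretation.

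He should also check how predicted area, overlap and AUC change with climate alone and with measured vegetation properties in place of the classes. Successful cross-validation cannot show that the layers describe habitat.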